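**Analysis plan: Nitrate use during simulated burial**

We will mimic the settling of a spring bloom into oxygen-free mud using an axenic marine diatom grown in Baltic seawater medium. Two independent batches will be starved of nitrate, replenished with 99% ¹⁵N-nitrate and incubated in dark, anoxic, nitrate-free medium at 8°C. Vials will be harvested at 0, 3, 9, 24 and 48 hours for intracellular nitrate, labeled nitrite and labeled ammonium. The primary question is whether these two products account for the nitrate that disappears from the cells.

A marine diatom's nitrate store can be only about half ¹⁵N after starvation and reloading with nearly pure tracer. Because products inherit roughly the composition of a well-mixed store, their label records only part of the conversion. Comparing it directly with total nitrate loss would create an apparent missing sink. The primary analysis will therefore scale products by the measured labeling of the store.

**Baseline material.** Loaded cells will be freed of external tracer by washing in salinity-matched, nitrate-free NaCl solution. Three time-zero samples per batch will be centrifuged, and their pellets frozen at -20°C.

**Assays.** A NOx analyzer will give stored nitrate of both isotopes together. The cadmium/sulfamic acid assay will give stored ¹⁵N-nitrate. A standard of known enrichment will accompany the samples.

**Labeled fraction.** For each batch, f will be stored ¹⁵N-nitrate divided by total stored nitrate, averaged over its three samples. This number scales every product estimate, so neither the supplier's 99% nor the other batch's value will be substituted for it.

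**Time course.** The store and both products will be measured in three vials per batch at each harvest. We will confirm that the store is not being refilled, to support using one f throughout.

**Calculation.** All amounts will be expressed as nitrogen per vial, with changes taken from time zero.

- Ammonium formed = increase in ¹⁵N-ammonium / f.
- Nitrite formed = increase in ¹⁵N-nitrite / f.
- Recovery = (ammonium formed + nitrite formed) / total stored nitrate lost.

**Interpretation.** We expect f to lie well below 0.99, and corrected recovery to be much nearer 100% than the raw label suggests, since this adjustment brings dark, anoxic diatom budgets close to balance. We will report f and corrected recovery for each batch, and investigate other sinks or measurement losses only for the deficit left after correction.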